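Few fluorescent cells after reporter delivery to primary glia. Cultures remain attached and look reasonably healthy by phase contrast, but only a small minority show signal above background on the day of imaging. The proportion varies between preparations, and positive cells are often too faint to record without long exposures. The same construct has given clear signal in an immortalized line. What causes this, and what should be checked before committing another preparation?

The likeliest cause is inefficient delivery, since primary glia, especially microglia, take up and express foreign DNA much less readily than immortalized lines. Check these on spare wells:

- Test delivery with three doses of a bright control reporter. If plasmid transfection stays poor, try mRNA or lentivirus (MOI 2 to 10). For purified neonatal mouse microglia, AAV-DJ with a CBh promoter is another option (5 × 10^4 genomes per cell), though results vary between labs, so pilot it.
- Stain for the reporter alongside untreated cells. Many additional positives suggest weak expression, so try an EF1α or CAG promoter or a brighter fluorophore.
- Check timing, allowing about one day for mRNA, two for plasmid and four to five for lentivirus. AAV can take a week or more, but check AAV-DJ in those microglia at two days.
- Stain for GFAP and Iba1, since changing cell proportions could explain the variation between preparations.

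Run the immortalized line alongside to confirm that the stock still works.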